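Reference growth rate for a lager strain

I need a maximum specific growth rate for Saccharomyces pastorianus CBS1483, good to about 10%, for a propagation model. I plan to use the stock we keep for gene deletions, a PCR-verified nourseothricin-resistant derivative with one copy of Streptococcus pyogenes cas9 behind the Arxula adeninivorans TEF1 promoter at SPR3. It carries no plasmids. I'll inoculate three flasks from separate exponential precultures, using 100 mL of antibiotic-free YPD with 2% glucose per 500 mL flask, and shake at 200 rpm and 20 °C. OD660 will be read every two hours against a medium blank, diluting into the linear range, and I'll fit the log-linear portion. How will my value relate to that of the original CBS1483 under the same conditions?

I'm really asking whether this edit could cost a tenth of the growth rate in rich medium. My first thought is the burden of making Cas9 constitutively. It is a large protein, and very strong expression can slow yeast. But this is one integrated copy, which I'd roughly expect to supply well under 1% of cell protein, with the resistance marker adding little. That suggests a cost of a percent or two at most. Without a guide RNA, Cas9 has no programmed target to cut, and there is no plasmid to maintain or antibiotic to withstand.

Next I wonder about the insertion and the strain's history. SPR3 encodes a sporulation-specific septin, so disrupting it should not matter during vegetative growth on glucose. CBS1483 is an aneuploid hybrid, and a transformed clone could carry a chromosome copy change that PCR would miss. However, that change would have to both occur and shift growth by about 10%, which seems unlikely in a working stock with no reported growth defect.

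The measurement itself looks sound to me. With a doubling time of roughly three hours at 20 °C, readings every two hours give enough points, and exponential precultures minimise lag.

I expect your value to match that of the original CBS1483 to within a few percent, comfortably inside your tolerance. Go ahead with this stock, fit the points before growth begins to slow, and record the result as the rate of the cas9 derivative in shaken YPD at 20 °C.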